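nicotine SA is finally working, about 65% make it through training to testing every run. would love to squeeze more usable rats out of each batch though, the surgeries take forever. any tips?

Getting 65% through is respectable for nicotine, so I'd keep the core protocol and aim for 75 to 80%. Sort your last few batches' losses into catheter failures, health problems and nonlearners, then tackle the biggest pile.

Catheters are usually the easiest gain. Flush daily with about 0.1 mL of heparinized saline (30 U/mL is common), keep ports capped, allow five to seven days of recovery, and be fussy about sterility. Check patency with methohexital or propofol as soon as responding drops. If your protocol allows it, recatheterizing the other jugular can save a trained rat.

For nonlearners, the best trick is food training on the lever before surgery, so you only implant rats that already press and their catheters spend fewer days in training. Skip that if acquisition is your outcome. Otherwise, modest restriction (around 20 g of chow daily for adult males), dark-phase sessions and an infusion-paired cue all help. Give borderline rats five more sessions at FR1 or FR2 under a rule set in advance. If higher ratios come next, also advance rats that fail only lever preference but take more than concurrent saline controls, since some may discriminate once infusions cost more. Keep those that reach 2:1 over a preset window, and check your results with and without them.

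Change one thing per batch, since a couple of rats either way is just noise. If surgery time is the real bottleneck, premade catheters and a second person handling prep and recovery may save you more hours than any of this.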